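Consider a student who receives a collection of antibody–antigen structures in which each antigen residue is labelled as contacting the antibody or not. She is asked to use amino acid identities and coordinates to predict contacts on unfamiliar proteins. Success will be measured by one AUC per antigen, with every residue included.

Question 1. How should she score residues?

She should calculate log(epitope frequency/background frequency) for each amino acid, with buried residues included in the non-epitope background, then sum these values over wide spatial neighbourhoods, weighting nearer residues more.

Question 2. Why not use an exposed background and model exposure separately?

Much of the sum's strength comes from surface-versus-core composition. Filtering removes that signal, and exposure is an incomplete substitute.

Question 3. When might her choice change?

If only exposed residues were judged, either background might win, so she would compare their surface-only AUCs.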